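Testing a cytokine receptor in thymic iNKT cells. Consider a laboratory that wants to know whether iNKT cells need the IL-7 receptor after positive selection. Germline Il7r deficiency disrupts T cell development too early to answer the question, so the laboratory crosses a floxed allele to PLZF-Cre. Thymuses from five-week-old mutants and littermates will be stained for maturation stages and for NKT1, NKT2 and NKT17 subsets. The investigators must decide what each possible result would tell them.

A cell keeps its existing receptor for some time after the gene is excised. Excision can itself lag behind PLZF expression and miss some cells, so normal counts need not mean that a receptor is dispensable. CD122 is the standard caution, since its deletion with this driver can spare populations that germline deficiency depletes.

Begin by measuring excision at each of stages 0 to 3, with an allele-linked reporter or by genotyping sorted cells. Next, stain IL-7Rα and calculate the residual fraction as (deleted − background) / (stage-matched control − background). This measurement matters most. Expect a full defect only where most cells lose the protein ahead of the step that needs it.

Within each mouse, a deleted fraction that declines with maturity suggests selection for escapees. Test remaining function through IL-7-induced STAT5 phosphorylation. If receptor persists, normal counts cannot separate continued signalling from a requirement already passed, and a separately validated earlier driver is appropriate.

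Experience with one Il2rb allele may not transfer. Efficient excision, rapid turnover or a continuing need in mature cells could produce a strong Il7r phenotype.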